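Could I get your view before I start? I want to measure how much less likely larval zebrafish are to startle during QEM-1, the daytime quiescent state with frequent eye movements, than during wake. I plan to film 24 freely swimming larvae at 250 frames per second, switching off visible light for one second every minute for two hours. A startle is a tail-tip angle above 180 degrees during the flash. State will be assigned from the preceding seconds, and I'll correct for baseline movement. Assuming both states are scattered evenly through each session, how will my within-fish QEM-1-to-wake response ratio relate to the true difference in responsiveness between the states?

The step I would examine first is the repeated flashing, because correcting for baseline movement cannot reveal a change in how effective the stimulus is. Larvae do habituate to dark flashes delivered a minute apart, and over 120 trials their response probability could fall substantially. That would masquerade as a raised arousal threshold if QEM-1 trials clustered late in the session. With both states scattered evenly, however, they sample the same stimulus history. As an illustration, if naive probabilities were 0.8 in wake and 0.2 in QEM-1, and habituation halved both, you would measure 0.4 and 0.1, leaving the ratio at 0.25. Any adaptation to the predictable timing is likewise shared between the states.

The remaining possibility is that habituation acts unequally, or that wake responses begin near ceiling, so that the ratio drifts. This could alter the exact figure, but creating a large state difference from nothing would require strongly state-specific habituation, and nothing here suggests that. Comparing early and late ratios in the same recordings will show any drift.

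Spontaneous swimming could also inflate the wake count, since awake fish move more. However, bends exceeding 180 degrees should be uncommon in any given unstimulated second, and your baseline correction addresses them. Filming at 250 frames per second is ample for these bends, provided the camera uses infrared illumination that stays on during the flash.

I would go ahead. Your within-fish ratio should be a fair estimate of relative responsiveness to dark flashes, averaged over the session, with a ratio of 0.25 meaning that larvae are 75% less likely to startle in QEM-1. Habituation will probably lower both absolute probabilities and shrink the percentage-point gap compared with naive fish, while leaving the ratio approximately intact. Report the two corrected probabilities alongside it.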